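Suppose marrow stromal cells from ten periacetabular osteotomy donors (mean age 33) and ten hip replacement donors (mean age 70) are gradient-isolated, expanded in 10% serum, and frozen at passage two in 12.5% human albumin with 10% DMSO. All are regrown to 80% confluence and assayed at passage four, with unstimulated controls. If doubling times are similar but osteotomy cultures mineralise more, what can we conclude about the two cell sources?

Let's draw the two paths side by side: same isolation, same serum, same freezing medium, and the same passage and confluence at assay. Could freezing still hurt the older donors' cells more? It could, but acute thaw injury largely resolves within days, and we assay after regrowth and two further passages. To create the mineralisation gap, freezing would have to remove or durably impair osteogenic cells in one group while leaving its growth rate intact. Similar doubling times don't exclude that, but with a standard DMSO and albumin protocol it is an unlikely main explanation.

Could we simply be seeing more cells making more mineral? Matched confluence and similar growth argue against a large difference in cell number, and the unstimulated controls show us the background without induction.

Then we ask what separates the sources. The donors differ by about 37 years, and also in their condition, typically dysplasia versus advanced osteoarthritis, and possibly in where the marrow was taken. Any of these could contribute substantially. That limits our explanation of the difference, while leaving the comparison between sources valid.

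So we can conclude that, after this expansion and banking procedure, osteotomy-derived cells proliferate about as well as hip replacement cells and have greater mineralising capacity in vitro at passage four. That makes them the more osteogenic source by this assay. We cannot assign the advantage specifically to age, or assume that it means better bone formation in a patient.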